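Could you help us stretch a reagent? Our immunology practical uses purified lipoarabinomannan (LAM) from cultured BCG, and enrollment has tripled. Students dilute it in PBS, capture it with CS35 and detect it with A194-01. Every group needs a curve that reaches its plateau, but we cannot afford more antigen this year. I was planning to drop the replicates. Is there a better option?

Your LAM is captured by antibody, so it can spare the lipids needed for sticking to plastic. That lets you strip off the esters that probably mask many arabinan epitopes, potentially reaching the plateau with eight- to tenfold less antigen and saving your replicates.

Warm a portion in 0.25 N NaOH at 37 °C, starting with two hours, then neutralize and desalt. Titrate it beside mock-treated LAM at equal recovered carbohydrate, and divide the mock EC50 by the treated EC50. Your BCG preparation's gain is uncertain, so check before committing the stock.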